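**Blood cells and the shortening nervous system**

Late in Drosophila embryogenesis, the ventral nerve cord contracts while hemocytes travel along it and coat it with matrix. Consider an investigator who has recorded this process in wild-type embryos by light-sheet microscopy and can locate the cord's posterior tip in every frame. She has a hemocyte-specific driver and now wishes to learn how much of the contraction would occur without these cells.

Most people would first drive dominant-negative Rac to keep hemocytes off the cord. Unfortunately, the immobilized cells go on loading the head with collagen IV. The gut herniates, the cord warps, and shortening nearly ceases, whereas embryos without hemocytes retain more of it. The experiment thus exaggerates the requirement.

Eliminate the cells instead, using a serpent allele that blocks their formation. Early expression of hid is an alternative that needs its own validation. Stain at stages 13–14 and later, always searching the head for survivors, which a clear cord cannot rule out.

With a GAL4-independent cord marker, follow depleted embryos and age-matched siblings every few minutes for about twelve hours from stage 15. Report herniated or deformed specimens separately. Divide length lost by starting length to obtain S, and express dependence as 1 − S(depleted)/S(control).

This figure includes corpse clearance and other hemocyte roles. The bias from trapping rests on few observations, so image both conditions together if its size matters.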